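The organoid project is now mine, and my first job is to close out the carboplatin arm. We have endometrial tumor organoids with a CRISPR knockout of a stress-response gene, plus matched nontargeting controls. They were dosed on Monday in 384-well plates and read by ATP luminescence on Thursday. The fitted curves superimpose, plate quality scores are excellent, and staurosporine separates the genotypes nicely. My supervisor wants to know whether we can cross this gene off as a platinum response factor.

Monday to Thursday is only 72 hours, which is short for carboplatin. Damaged cells may sit arrested for days, still making ATP, so sensitive organoids could glow as brightly as resistant ones. Even a large difference might be concealed. Good plate scores can't reveal a bias shared by all replicates, and staurosporine tells me only that three days suffices for staurosporine.

The evidence for this is slim, the mechanism is untested, and applying it to organoids is my inference. Still, crossing off the gene would rest entirely on an early negative, so I need a longer exposure first.

I'll set up both genotypes for 72 and 120 hours together, in three or more independent runs. A seeding pilot must show that untreated organoids are still expanding at the final read. Since the assay lyses them, I need separate plates for each time and another to read at dosing. I'll also extend the dilutions downward, expecting lower IC50s later.

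Each genotype gets normalized to its own untreated wells from the same day. For every run and duration I'll take log[IC50(knockout)/IC50(control)], then back-transform the mean and its confidence limits.

A slower-growing knockout could look falsely resistant. I'll therefore compare GR = 2^[log(T/T0)/log(U/T0)] − 1, with T, U and T0 being treated, untreated and dosing-day luminescence.

Should the ratio move with time, I'll blot for cleaved PARP and caspase-3 on day five and replate washed cells to see which form new organoids. Washing one set on day three and reading it on day five will help tell extra drug contact from extra time to die.

Every ratio will carry its exposure time. If both pairs of curves overlap, I'll report no detectable effect through 120 hours. Today I can tell my supervisor only that we saw no difference at 72 hours and haven't looked later.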